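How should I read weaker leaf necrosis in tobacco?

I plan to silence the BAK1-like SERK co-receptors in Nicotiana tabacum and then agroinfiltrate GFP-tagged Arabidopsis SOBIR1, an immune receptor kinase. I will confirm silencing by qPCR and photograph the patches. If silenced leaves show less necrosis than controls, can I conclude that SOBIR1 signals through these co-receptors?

Best answer: Measure SOBIR1 first. In Nicotiana benthamiana, this silencing lowers the amount of overexpressed Arabidopsis SOBIR1 along with the cell death. Should tobacco behave likewise, missing receptor could pass for failed signalling.

Co-express an unrelated, differently sized GFP-tagged membrane protein to reveal poor expression generally. At about 40 hours, immunoprecipitate from equal total protein and blot both. If SOBIR1 holds, interpret normally. If it drops, try interfering, kinase-dead BAK1 D416N against wild-type BAK1 in unsilenced plants. Recheck abundance, and base your conclusion on necrosis and phosphorylation per unit of SOBIR1 at comparable receptor levels.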